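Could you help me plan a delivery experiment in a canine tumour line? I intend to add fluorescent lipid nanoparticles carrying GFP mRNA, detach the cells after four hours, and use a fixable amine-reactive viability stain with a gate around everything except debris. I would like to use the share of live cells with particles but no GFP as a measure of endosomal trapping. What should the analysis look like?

Damaged cells can look exactly like your "trapped" cells. LNP-treated HeLa cultures yield membrane-compromised cells with low forward scatter, near-normal uptake and virtually no early GFP, and about half pass eFluor 450 as live. Whether your line and stain do likewise needs a pilot.

Compare treated with untreated scatter, stain split unfixed samples with your dye and propidium iodide/Annexin V, and back-gate the particle-positive, GFP-negative cells. If scatter is unchanged and the stains agree, keep your gate. Otherwise, report damaged cells separately and investigate trapping among stain-negative cells in the main population.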